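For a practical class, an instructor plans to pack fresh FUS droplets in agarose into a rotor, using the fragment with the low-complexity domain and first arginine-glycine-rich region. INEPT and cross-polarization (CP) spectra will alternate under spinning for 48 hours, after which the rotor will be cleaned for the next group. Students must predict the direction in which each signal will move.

CP transfers magnetization through dipolar couplings, which persist when protein is rigid. INEPT transfers it through bonds and needs the long-lived coherence of mobile segments. Each intensity is thus a population multiplied by a response per molecule. As mobile protein becomes solid, CP should increase and INEPT should decrease, unless changing responses outweigh the shift in population.

That prediction can fail when this fragment ages for weeks. INEPT then sharpens and strengthens, and can keep rising past the CP plateau. Labs do not all find this, so anyone running such a long series should check their own sample, fit the signals separately and test for degradation if INEPT grows.

This class stops at 48 hours, before the late rise, and asks only for directions. Within that window, droplets in agarose follow the ordinary expectation. Solid is detectable within hours and CP keeps building, while INEPT slips modestly, by something like a tenth. No long-term fit or gel is needed to answer the question.

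The students should predict that CP goes up and INEPT goes down, then compare their first and last integrals.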